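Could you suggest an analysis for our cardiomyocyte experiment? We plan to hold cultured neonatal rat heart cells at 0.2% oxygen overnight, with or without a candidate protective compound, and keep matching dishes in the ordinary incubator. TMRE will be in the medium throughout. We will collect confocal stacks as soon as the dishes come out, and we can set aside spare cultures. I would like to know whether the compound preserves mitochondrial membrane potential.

The usual approach is to average all the TMRE fluorescence in each cell and call it potential, but that assumes every stained structure reports potential. In C. elegans, severe hypoxia produces TMRE-stained puncta alongside ordinary mitochondria, even in wild type, and in muscle nearly all of them coincide with mitochondrial protein aggregates. Whether mammalian cells form these puncta is not established, so look in yours.

Do not erase any you find as a matter of course. They might bind dye regardless of potential, in which case keeping them could hide depolarization. They might instead be condensed mitochondria that are still polarized, in which case deleting them could create an apparent loss. An aggregate marker would not tell you which.

1. Take stacks that resolve individual mitochondria in all four groups, and code the files so that the scorer cannot tell the conditions.
2. Count puncta per field on maximum projections. Report the counts separately from intensity, since your compound might change how many form.
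3. If puncta are rare in every group, use your ordinary analysis without correction.
4. If they are common in any group, measure intensity twice, once including them and once masking them. Use identical detection settings throughout, and calculate the difference between treated and untreated cells each way. This is the key comparison, because it shows whether your answer rests on the puncta.
5. If the conclusion is the same, report both analyses.
6. If it changes, give spare hypoxic cultures an uncoupler such as FCCP. Confirm that ordinary mitochondrial staining collapses, and then examine the puncta.

If they stay bright, you have support for trying the masked measurement as your correction. If they vanish, they may carry real potential signal. In that event, or if the uncoupling is inconclusive, present both results and leave the compound's effect on potential unresolved.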